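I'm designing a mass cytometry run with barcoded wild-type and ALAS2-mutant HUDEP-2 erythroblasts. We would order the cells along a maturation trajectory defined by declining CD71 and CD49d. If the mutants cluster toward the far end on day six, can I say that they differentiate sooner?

That position alone would not justify the claim. By flow cytometry, heme-deficient ALAS2-mutant HUDEP-2 cells have less of both proteins than wild type, although slides show proportionally fewer mature cells. Metal tags measure the same proteins, and one defect can shift both, so your trajectory inherits the ambiguity.

Before barcoding, set aside cells from each culture for May-Grünwald-Giemsa staining. Count morphological stages, favoring nuclear condensation as a precaution because cytoplasmic color reflects hemoglobin. Label the trajectory as marker-based and print the stage counts beside it.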